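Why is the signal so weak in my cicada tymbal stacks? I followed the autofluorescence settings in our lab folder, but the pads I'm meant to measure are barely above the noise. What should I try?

Assuming these are the resilin pads, my first suspect is the excitation. Resilin absorbs best in the UV, around 320 nm, so a 405 nm laser excites it weakly, and settings saved for another tissue may not be enough. Check that 405 is on and you're collecting about 420 to 480 nm. Open the pinhole to 2 Airy units, slow the scan, average four times and raise the power gradually, watching for bleaching. Ordinary cuticle can glow blue too, so check that the pad's edges are distinct.

Next is the light path. Overlying cuticle, tissue and trapped air all cost signal, so clean the tymbal, mount it with the pad facing the coverslip, and use a high numerical aperture immersion objective. If only the first few slices are bright, this is your problem, and cutting through the pad will help.

Third is the mountant, since resilin dims in acid. Rinse off any acidic medium, such as lactic acid, and remount in glycerol buffered to pH 8.5 to 9. Use fresh or frozen material if you can.

The quickest check is a wide-field microscope with a UV or DAPI filter, with a dragonfly wing joint or locust wing hinge as a control. Bright pads there point to the confocal settings, whereas dim pads beside a bright control point to the preparation. If the confocal remains poor, measure sections under wide-field UV, and keep settings identical across specimens. If you need stacks, try staining overnight with 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100, exciting at 488 nm and collecting 520 to 580 nm. It marks resilin in froghoppers and planthoppers but isn't chemically specific, so check it against UV photographs of the same tymbal taken before staining.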